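A ratio misleads when its denominator moves in a way nobody allowed for.

The calcium dye Fura-2 is read by dividing signals from two excitation wavelengths. These can fade at different rates, so the ratio drifts while calcium holds still, distorting peaks and apparent recovery after a stimulus.

When ultraviolet light repeatedly strikes one face of a mouse ear, deep pigment rises there but falls, for unknown reasons, on the shaded face. Using that face as the control exaggerates the gain on the other.

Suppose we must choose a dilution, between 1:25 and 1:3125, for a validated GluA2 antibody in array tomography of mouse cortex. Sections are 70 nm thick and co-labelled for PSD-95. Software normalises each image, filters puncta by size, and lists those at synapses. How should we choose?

The tempting score, the fraction of puncta at synapses, also has an unsteady denominator. Total puncta, like the second wavelength or shaded face, respond to the procedure. Here, however, both terms fall together, which conceals a change. The fraction stays roughly flat over a hundredfold dilution while detected synapses fall about two- to eightfold, so a stain missing most synapses can look fine.

Choose by synapse density instead. Run fivefold dilutions at one detection cutoff, divide detected synapses by tissue volume, and take a dilution that preserves this number, probably 1:25 to 1:125. Use the fraction mainly to compare different antibodies against one target.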